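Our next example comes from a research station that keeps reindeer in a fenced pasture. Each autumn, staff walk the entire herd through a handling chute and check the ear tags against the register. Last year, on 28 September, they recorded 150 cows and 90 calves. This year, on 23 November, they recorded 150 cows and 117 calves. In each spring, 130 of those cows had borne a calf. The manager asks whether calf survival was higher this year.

Should those dates worry us? If these were aerial surveys of a wild herd, they should. There you classify only the animals you find, and the ratio can increase during autumn despite calf deaths, perhaps because mothers take longer to join the big, visible groups. You would have to estimate a date effect and carry its uncertainty through the comparison.

But look at how these animals were counted. Every one went through the chute. No mother could be missed in September and then turn up in November, so there is no detection effect to remove, and borrowing a slope from aerial surveys would only introduce error.

We therefore do the ordinary calculation. Last year, 90 of 130 calves survived, or 69 percent. This year, 117 of 130 survived, or 90 percent. That is a gain of about 21 percentage points. This year's calves also had to live eight weeks longer to be counted, so the gain at a matching date was at least that large. You can tell the manager that survival was higher.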